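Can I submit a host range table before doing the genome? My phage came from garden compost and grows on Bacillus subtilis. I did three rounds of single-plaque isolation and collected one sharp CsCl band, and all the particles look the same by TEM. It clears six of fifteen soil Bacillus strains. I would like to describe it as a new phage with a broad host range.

You can report a stock with one morphotype that clears six strains, noting that it may contain several phages. Claiming one phage needs sequence data. Your gradient and images cannot distinguish phages of similar density and shape, and such phages can persist together through plaque picking. Their combined hosts would look like one broad range. There is too little evidence to give you odds, so check your own tube.

Extract DNA from nuclease-treated particles of the batch you spotted, sequence deeply, and assemble all clean reads de novo. Above all, look at every viral contig and the unmapped reads. One complete genome accounting for essentially all viral reads supports your claim, within the detection limit.

If you get several genomes, make specific primers for each and screen fresh plaque lysates, plus uninfected host in case of a prophage. Grow and resequence any lysate with one marker. Otherwise, report co-occurring phages.

Either way, verify the six hosts by dilution plating. A mixture also needs genome-specific qPCR to show which member multiplies on each.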